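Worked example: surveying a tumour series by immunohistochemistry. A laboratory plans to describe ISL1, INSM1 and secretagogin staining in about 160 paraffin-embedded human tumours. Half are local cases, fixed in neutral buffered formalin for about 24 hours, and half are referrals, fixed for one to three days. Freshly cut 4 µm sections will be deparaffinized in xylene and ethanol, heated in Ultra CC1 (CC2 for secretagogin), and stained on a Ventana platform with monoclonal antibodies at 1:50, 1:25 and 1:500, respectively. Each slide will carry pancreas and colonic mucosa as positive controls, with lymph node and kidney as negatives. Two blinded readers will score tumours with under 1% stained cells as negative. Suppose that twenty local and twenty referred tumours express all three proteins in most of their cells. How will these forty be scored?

All forty should be scored positive for ISL1, INSM1 and secretagogin, whether they were fixed locally or referred.

ISL1 and INSM1 are transcription factors, so the readers will see nuclear staining in most tumour cells. Secretagogin is a calcium-binding protein and will appear in the cytoplasm, often with nuclear staining as well.

The two sets of cases do differ in fixation time, and since formalin cross-links proteins and masks epitopes, it is reasonable to ask whether the referrals could come out falsely negative. For that to happen, an extra day or two in formalin would have to take a tumour from expression in most cells to detectable staining in fewer than one in a hundred. One to three days is within the ordinary range for diagnostic immunohistochemistry, and heating in CC1 or CC2 reverses much of the masking. Serious losses are more of a concern after weeks in formalin. At most, some referrals might look slightly paler, and the score depends on the proportion of cells stained. Even a fall from, say, 80% to 50% would leave a tumour far above the cutoff, so the difference in fixation will not change these calls.

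The rest of the procedure supports a straightforward reading. Freshly cut sections avoid the antigen loss that occurs on stored slides. Pancreatic islets and colonic neuroendocrine cells show that retrieval and detection worked on each slide, while lymph node and kidney reveal any background. Disagreement between readers arises mainly near the threshold, and these tumours are nowhere near it.

The expected tally for each of the three markers is twenty of twenty local cases and twenty of twenty referrals positive.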